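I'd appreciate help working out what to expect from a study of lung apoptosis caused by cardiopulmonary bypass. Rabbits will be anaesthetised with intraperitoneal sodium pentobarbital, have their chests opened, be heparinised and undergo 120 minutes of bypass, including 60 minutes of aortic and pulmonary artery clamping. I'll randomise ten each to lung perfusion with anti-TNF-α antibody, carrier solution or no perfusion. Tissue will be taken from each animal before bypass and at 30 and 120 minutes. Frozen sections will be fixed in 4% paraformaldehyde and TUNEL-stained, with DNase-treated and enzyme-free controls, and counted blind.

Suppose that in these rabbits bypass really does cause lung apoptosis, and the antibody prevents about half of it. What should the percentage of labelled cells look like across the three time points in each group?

Let's ask what changes between baseline and the later samples besides bypass. We have longer anaesthesia, an open chest and earlier biopsy wounds. To explain the rise, these would have to rival bypass plus an hour of pulmonary ischaemia and reperfusion. That is unlikely within two hours, especially if we sample away from previous cuts. All groups share these exposures, so they should largely cancel in treatment comparisons, although we would need a sham group to measure bypass's exact share.

Perfusion is another difference, because the carrier may itself protect by flushing the lung. We already have the right control for that, and should judge the antibody against carrier alone.

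So we expect similarly low labelling in all groups before bypass, a small rise at 30 minutes, and the clearest rise and separation at 120 minutes, since DNA fragmentation takes time. Unperfused lungs should be highest, carrier lungs similar or somewhat lower, and antibody lungs lowest but still above baseline. The antibody should roughly halve the increase over baseline. Purely as an illustration, if baseline is 2% and carrier reaches 12%, we would expect about 7% with antibody.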